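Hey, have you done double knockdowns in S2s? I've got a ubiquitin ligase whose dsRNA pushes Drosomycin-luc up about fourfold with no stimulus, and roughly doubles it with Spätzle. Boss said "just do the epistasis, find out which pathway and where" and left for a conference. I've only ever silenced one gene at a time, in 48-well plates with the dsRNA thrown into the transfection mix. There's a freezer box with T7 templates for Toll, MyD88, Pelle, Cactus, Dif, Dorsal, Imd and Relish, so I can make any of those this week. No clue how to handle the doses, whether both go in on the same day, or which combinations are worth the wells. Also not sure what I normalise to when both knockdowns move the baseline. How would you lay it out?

Put both dsRNAs into the same transfection, each at your usual dose, topping up singles with GFP dsRNA to equalise totals. Halve both if Renilla suffers.

1. Pair ligase or GFP with GFP, Toll, MyD88, Pelle, Dif plus Dorsal, Imd and Relish. Triplicates with and without Spätzle take 84 wells.
2. Include Cactus alone as a positive control, and keep GFP and ligase controls on both plates.
3. Stimulate after three days and read the next day.
4. Normalise firefly/Renilla to unstimulated GFP, then compare each double with its partner alone.

Assign the pathway by whether MyD88 or Imd knockdown suppresses, since Spätzle-induced Drosomycin can also need Relish in S2 cells. That varies between labs, so check your Relish-only wells with Spätzle.

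Suppression by Pelle but not MyD88, for example, suggests action between them or on Pelle. Suppression only by the NF-κB knockdowns points near Cactus or below. Order is provisional, as a downstream inhibitor may restrain basal upstream signalling. Confirm both knockdowns by qPCR, since weakened ligase silencing mimics suppression.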